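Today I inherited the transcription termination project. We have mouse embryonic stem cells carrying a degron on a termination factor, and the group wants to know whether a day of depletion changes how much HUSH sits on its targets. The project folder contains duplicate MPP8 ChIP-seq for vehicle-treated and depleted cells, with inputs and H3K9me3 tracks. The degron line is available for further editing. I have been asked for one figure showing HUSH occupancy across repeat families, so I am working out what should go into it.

MPP8 binds chromatin both within HUSH and independently of it, notably at LTR elements occupied by TRIM28. My tracks add those contributions together. Even at a genuine HUSH target such as IAPEz, they could show a gain while the complex is leaving, and agreement between duplicates would not warn me.

What I need most, then, is TASOR, the defining subunit, measured with and without depletion. Its antibodies are unreliable, so I will tag the endogenous gene and profile it alongside MPP8. A vehicle-only track would locate the targets but could not tell me how occupancy changes. I will collect TRIM28 ChIP-seq too.

Next I will label vehicle peaks as having both subunits or MPP8 alone. The H3K9me3 tracks cannot do this for me, because many TASOR peaks lack the mark and many MPP8-only peaks have it. I will then subdivide the targets by TRIM28 binding, H3K9me3 and repeat family. LINE-1 and LTR elements get separate panels so that opposite changes cannot cancel.

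Each panel will show log2(depleted/vehicle), from normalized signal, for both proteins. TASOR decides the HUSH call. Falling TASOR with rising MPP8 means less HUSH and more independent MPP8 binding. The MPP8-only peaks are my internal control, since a similar rise there, coinciding with TRIM28, would point outside HUSH. Where TRIM28 is absent and the subunits move together, I can reasonably use MPP8 as a proxy.

I will also immunoblot and co-immunoprecipitate the subunits. If TASOR binding drops while abundance and association hold, a targeting defect is likely. LINE-1 ORF1 protein will be my functional readout.

The evidence for this divergence comes from one cell type and supplies no correction factor, so my own paired tracks must settle it. Freed MPP8 moving to TRIM28 would be only a hypothesis. If the figure is due before the tag works, I will label it MPP8 binding and mark HUSH at TRIM28-bound sites as unresolved.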